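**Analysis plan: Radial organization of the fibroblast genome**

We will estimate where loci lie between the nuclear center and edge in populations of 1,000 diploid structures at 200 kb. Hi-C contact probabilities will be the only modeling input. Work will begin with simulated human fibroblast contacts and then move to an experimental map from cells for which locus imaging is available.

We will lower the interchromosomal probability cutoff stepwise to 0.002, independently of the intrachromosomal cutoff, reaching convergence at every step. Standard filtering near 1% is unsuitable because, in simulated fibroblast reconstructions, sparse contacts between chromosomes are jointly required to recover radial positions. Even 0.008 excludes too many.

Since this advantage is not established for noisier experimental data, that map will be modeled at both 0.008 and 0.002 under otherwise identical conditions. Imaging will be withheld from fitting, and we will adopt the cutoff that better reproduces the imaged radial positions.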